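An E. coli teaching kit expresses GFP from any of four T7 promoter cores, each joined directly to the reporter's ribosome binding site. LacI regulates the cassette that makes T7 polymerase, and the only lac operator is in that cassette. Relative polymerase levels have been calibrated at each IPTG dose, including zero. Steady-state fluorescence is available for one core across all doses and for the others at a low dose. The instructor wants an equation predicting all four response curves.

Begin with the states that the reporter promoter can occupy. Give the empty state weight 1 and the active state weight x^m, where x = T/K_A, T is polymerase level, K_A is the core's activation constant and m is an empirical exponent.

If a repressor bound this promoter, we would add a competing state of weight (R/K_R)^n. We would also need a separate output term, δx, because operator-bearing T7 promoters retain a drive-dependent leak at saturating repressor. Here, however, the only operator lies in the polymerase cassette. LacI changes T, which is already calibrated, so neither addition applies.

The active fraction is therefore x^m/(1 + x^m). Multiplying by maximum output α and adding background β gives the ordinary activation curve:

G = β + αx^m/(1 + x^m).

Fit α, β, m and K_A to the complete titration. For each remaining core, take its subsaturating reading and calculate f = (G − β)/α, then K_A = T[(1 − f)/f]^(1/m). Any polymerase made without IPTG enters through the calibrated T at zero dose.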